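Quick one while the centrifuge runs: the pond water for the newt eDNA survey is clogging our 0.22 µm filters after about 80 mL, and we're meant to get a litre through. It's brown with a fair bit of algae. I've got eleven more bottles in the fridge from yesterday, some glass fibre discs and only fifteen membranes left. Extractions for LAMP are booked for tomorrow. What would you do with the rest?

I'd filter everything today through the glass fibre, then through one membrane per bottle, and accept less than a litre where necessary. The DNA is degrading while the bottles wait.

1. Reserve eleven membranes for samples and one for a clean-water blank through the whole setup, leaving three spare.
2. Keep the bottles cold and upright, and pour the clearer water through the glass fibre first, adding the sediment last. Ration the discs across bottles.
3. Pass that filtrate through the membrane until it slows to a drip, and record the volume through each filter.
4. Keep and extract the glass fibre too, because much of the newt DNA is in cells and particles caught there.
5. Freeze the filters at −20 °C or colder. Between samples, change gloves, bleach the equipment and rinse thoroughly.

If the membranes still clog quickly, use glass fibre alone, which is an established eDNA method. Freeze any water you can't process, leaving headspace. Note the changes, especially if the survey has a prescribed protocol, since low-volume negatives carry less weight.

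Brown water often carries humic inhibitors, so include an inhibitor removal step tomorrow and test extracts neat and at 1:5, with a spiked reaction for each before trusting a negative.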